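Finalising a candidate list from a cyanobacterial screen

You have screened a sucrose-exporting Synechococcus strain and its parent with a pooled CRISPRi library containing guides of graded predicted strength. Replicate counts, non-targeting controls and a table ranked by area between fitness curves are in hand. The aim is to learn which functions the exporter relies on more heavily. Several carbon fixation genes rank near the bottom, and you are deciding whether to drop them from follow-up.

Compare the strains' fitted fitness at zero predicted guide strength for every gene, and add the resulting hits to the area hits before dropping anything.

A small area can mean that the strains respond alike. It can also mean that a gene is so sensitive in the parent that both curves hit bottom almost immediately. Any extra dependence in the exporter then shows only with the weakest guides and is mostly lost in the average.

To repair the table, work through these steps.

1. Confirm that fitness is log2 fold change relative to non-targeting guides, that generations match, and that strength s spans 0 to 1. Equal days may not mean equal generations.
2. Restore genes rejected for flat, deeply depleted curves.
3. Fit f(s) = B/(1 + exp(−H(s − M))) per gene and strain, with B the depletion plateau, H the steepness and M the midpoint. Remove constraints requiring positive M or f(0) = 0, as even the lowest-rated guides may repress.
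4. Compute exporter minus parent, both averaged over s and at s = 0. Without guides near zero, use the lowest strength common to both. Negative scores mean greater dependence in the exporter.
5. Estimate 95% intervals from posterior draws or a paired bootstrap, including replicate variation. Accept a candidate when either excludes zero, adjusting across both test sets for false discovery control.
6. Report the combined list with each gene's direction and detecting score. Impose no minimum area on weak-end hits.

If strain-against-strain plots of either measure show a general shift, assess genes against it. Subtract it cautiously, since sensitive genes may share a real effect.

If an intercept rests on one guide or on counts below detection, distrust it until several measurable weak guides agree.

If even the weakest guides saturate in both strains, use an earlier sample or record the gene as unresolved. If they are harmless in both, the area ranking will change little.

How much this recovers in cyanobacteria is uncertain, so test important genes individually with non-targeting, weak and strong guides. A true hit should differ between strains under the weak guide, while both suffer under the strong one.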